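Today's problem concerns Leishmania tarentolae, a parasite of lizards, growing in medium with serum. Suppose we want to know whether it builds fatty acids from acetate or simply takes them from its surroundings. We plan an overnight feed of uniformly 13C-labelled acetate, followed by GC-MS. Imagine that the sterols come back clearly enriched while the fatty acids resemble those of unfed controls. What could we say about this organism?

We could say that acetate reaches its sterols and that any fatty acid labelling is below detection. We could not say that synthesis is absent.

In serum-grown insect-stage Trypanosoma brucei, 13C gives just this picture, yet 14C-acetate enters both classes about equally. A large fatty acid pool may dilute the new 13C into the background. But the assays also differ in label position and readout, and GC-MS might miss labelled molecules, or the radioactive rate might be overestimated. For our lizard parasite, that precedent is a reason to check with 14C.

Start from the trypanosome procedure. Incubate 10^8 cells for 16 hours in 5 ml of medium containing 4 mM acetate and 10 µCi of [1-14C]acetate. Keep the other carbon sources fixed; for trypanosomes, these are glucose, threonine, leucine and proline at 4 mM each. Run reference cells alongside, since rates vary between experiments.

Next, extract the lipids, divide the extract in half and dry both portions. Heat one in methanol and sulfuric acid, 40:1, at 80°C for an hour. Cool it, add water and collect the fatty acid methyl esters in hexane. Dissolve the other in chloroform and methanol, 2:1, for sterols. Run measured aliquots on separate thin-layer plates and quantify the radioactivity in each band.

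Now divide band dpm by the medium's dpm per nmol of total acetate, which is about 1,110 for this recipe. Multiply by two for the split, and divide by the fraction loaded. Divide by 16 hours and express the answer per 10^8 cells. This gives retained acetate label, leaving out synthesis from other precursors.

The GC-MS remains useful for telling us which sterols are made, and imported cholesterol should stay unlabelled. So we will name the sterols from the 13C data and judge fatty acid incorporation from the 14C counts.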